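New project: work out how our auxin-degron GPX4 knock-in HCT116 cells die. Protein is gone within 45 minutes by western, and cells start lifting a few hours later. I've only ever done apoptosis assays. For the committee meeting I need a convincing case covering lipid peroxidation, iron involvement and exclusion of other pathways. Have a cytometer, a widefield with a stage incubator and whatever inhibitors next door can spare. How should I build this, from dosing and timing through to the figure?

Ferroptosis is the strong favorite, and I'd build the case around rescue in a live death time course.

1. Establish timing first. Seed at 30 to 40% confluence, since crowding protects, add your usual auxin dose with SYTOX Green or propidium iodide, and image every 20 minutes for 12 to 24 hours. Include vehicle and auxin-treated parental cells.
2. Test lipid radical dependence with 1 µM ferrostatin-1 and, separately, 0.5 µM liproxstatin-1, added with auxin.
3. Test iron with membrane-permeable 2,2′-bipyridyl at 100 µM, starting 30 to 60 minutes ahead, and ideally 100 µM deferiprone. Include chelator-only toxicity controls. Deferoxamine enters poorly and may miss iron dependence after abrupt GPX4 loss, even with hours of pretreatment. That may not hold for your auxin system, so check 100 µM deferoxamine alongside, given four to six hours ahead.
4. Test other pathways with 20 to 50 µM zVAD-fmk and 10 µM necrostatin-1s, an hour ahead. Avoid plain necrostatin-1, which can also inhibit ferroptosis. Confirm zVAD blocks staurosporine-induced caspase activity. HCT116 generally lack RIPK3, so validate necrostatin in HT-29 with TNF, Smac mimetic and zVAD.
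5. Measure peroxidation by flow at about one, two and three hours, before lifting. Load 2 µM C11-BODIPY for the last 30 minutes and gate live cells, with and without ferrostatin and chelator.

For the figure, show the degradation blot, image stills, death curves, BODIPY ratios and inhibitor panel from three independent experiments. Include rescued samples on the blot to show GPX4 still disappears. Don't rely on annexin V, because ruptured ferroptotic cells stain too.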